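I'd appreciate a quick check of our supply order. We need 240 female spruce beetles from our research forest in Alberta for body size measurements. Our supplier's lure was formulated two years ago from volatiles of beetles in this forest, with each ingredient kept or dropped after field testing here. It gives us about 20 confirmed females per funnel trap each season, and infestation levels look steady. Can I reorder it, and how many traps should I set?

Yes, reorder it. A standard lure needs rethinking when its recipe may differ from what the local population emits, as with eastern spruce beetles, where a matched blend without frontalin can catch several times more than the regional product. Yours was built from your own beetles' emissions, and each ingredient has already been tested on site, so that concern does not apply.

Use the ordinary calculation: 240 females divided by 20 per trap gives 12 traps. Set about 15 to allow for lost collections and a weaker flight.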